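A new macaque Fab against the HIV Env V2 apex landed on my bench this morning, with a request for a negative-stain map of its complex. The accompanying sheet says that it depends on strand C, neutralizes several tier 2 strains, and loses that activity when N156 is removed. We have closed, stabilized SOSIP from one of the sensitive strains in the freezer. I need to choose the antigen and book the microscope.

Would a closed trimer hide this epitope? That happens with V2 antibodies that need occluded-open Env, which typically favor tier 1 viruses and neutralize better without N156. For those, an N156Q trimer can reveal complexes that would otherwise be missed. This antibody loses activity without N156, as canonical apex antibodies that favor closed trimers usually do. Removing the glycan would take away something it needs. I'll thaw our usual SOSIP, check that it is intact, add excess Fab, and stain and classify as normal.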